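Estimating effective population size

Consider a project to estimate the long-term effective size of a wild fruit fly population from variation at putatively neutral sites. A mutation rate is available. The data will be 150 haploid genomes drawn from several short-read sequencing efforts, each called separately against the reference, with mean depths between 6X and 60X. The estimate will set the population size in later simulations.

At neutral equilibrium, autosomal effective size is Ne = π/(4μ), where μ is the mutation rate per site per generation. The factor is four because the flies themselves are diploid. Any proportional error in π passes directly into Ne.

The most damaging choice is to restrict the alignment to positions called in every genome. Positions with missing calls are disproportionately polymorphic, and in a panel this large the restriction removes most variation and sharply lowers π. It also weakens the relationship between distance and depth, which can be mistaken for a correction.

Instead, quality-mask genomes individually and obtain π by averaging, over pairs, the differences divided by the neutral sites called in both members, including invariant sites. Graph within-population and reference distances against depth, with and without the restriction, and reject it if it depresses either.

Shallow genomes lower π even without filtering. Locate the depth at which the unfiltered curve levels off, retain the genomes above it, and graph them again. A modest slope, and possibly a bias shared by all genomes, will limit accuracy. Calculate Ne from these deep genomes with no completeness threshold.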